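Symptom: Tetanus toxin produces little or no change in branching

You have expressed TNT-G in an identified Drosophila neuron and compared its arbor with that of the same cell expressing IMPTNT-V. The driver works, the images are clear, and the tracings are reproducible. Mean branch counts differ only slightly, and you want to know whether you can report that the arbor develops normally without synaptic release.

Possible cause: Your control may have moved in the same direction as your experimental group. IMPTNT-V can have a slight branching phenotype, perhaps because inactivation is incomplete. This matters little for detecting a large effect, but it can conceal a small one. The evidence is thin and comes from one neuron type, so test it in yours.

Remedy: Repeat the experiment with a third genotype that has the same driver, reporter and background but no toxin construct. Adding animals to the original two groups cannot reveal a shift they share. Score dendrites and terminals separately, rule out differences in reporter brightness, and estimate all three pairwise differences with confidence intervals.

Interpretation: If the interval for IMPTNT-V minus reporter-only excludes any meaningful shift, your original comparison stands. If IMPTNT-V falls between the other groups, that comparison may understate the effect, and TNT-G minus reporter-only gives the total change. If both toxin lines depart equally from baseline, branching has changed, but either residual activity or a nonspecific effect could be responsible. Test Kir2.1 before blaming lost neural activity.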